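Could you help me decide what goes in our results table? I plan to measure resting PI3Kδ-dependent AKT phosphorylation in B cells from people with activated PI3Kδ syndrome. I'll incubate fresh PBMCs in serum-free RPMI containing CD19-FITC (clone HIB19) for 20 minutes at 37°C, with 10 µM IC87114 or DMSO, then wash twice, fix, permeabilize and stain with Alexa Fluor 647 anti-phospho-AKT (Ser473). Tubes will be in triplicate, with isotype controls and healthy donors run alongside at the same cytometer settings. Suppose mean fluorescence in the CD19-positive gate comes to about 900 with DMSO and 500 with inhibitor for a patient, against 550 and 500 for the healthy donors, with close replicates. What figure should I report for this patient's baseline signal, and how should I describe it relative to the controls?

The natural figure to report is the inhibitor-sensitive signal, meaning DMSO minus IC87114. That is 400 fluorescence units for the patient and 50 for the healthy donors. Both fall to 500 with inhibitor, which argues against higher background staining as the explanation for the patient's excess.

What could undermine the word "resting" is that live cells spend 20 minutes at 37°C with an antibody against CD19, a coreceptor that recruits PI3K. Any signal it induced would also be blocked by IC87114 and counted as baseline. However, you are using soluble antibody with no secondary crosslinker or B cell receptor stimulus, which should be a weak trigger at most. The donors receive the same treatment, and their entire inhibitor-sensitive signal is only 50 units. Patient cells could respond somewhat more, but to explain the gap they would need to respond several times as strongly to that weak trigger. Raised basal activity, which is what these mutations cause, is much the likelier explanation.

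The straightforward reading holds. Enter **ΔMFI = 400, versus 50 in healthy donors**, alongside the raw values, and give the staining conditions in the methods. Describe it as elevated basal PI3Kδ-dependent AKT Ser473 phosphorylation that falls to the inhibited control level with IC87114. Quote the 350-unit excess in preference to "eightfold", because a denominator as small as 50 makes that ratio unstable.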